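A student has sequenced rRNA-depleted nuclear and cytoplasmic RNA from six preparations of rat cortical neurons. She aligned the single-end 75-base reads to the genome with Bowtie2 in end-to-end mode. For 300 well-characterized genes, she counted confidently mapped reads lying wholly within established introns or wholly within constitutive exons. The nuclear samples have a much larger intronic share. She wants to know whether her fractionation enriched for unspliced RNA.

**Question 1. Could the aligner have invented introns in these data, and does she need to screen for them?**

No. That problem arises with spliced aligners such as STAR and HISAT2. When an unspliced read from a repeat differs slightly from the reference, they may score it better by dividing it between two nearby copies. The resulting junction can be canonical and reproducible, and intron-rich libraries produce many of them. Junctions from those programs should be screened by flank similarity and genomic copy number before assembly or interpretation.

Her nuclear RNA is intron-rich, but she used Bowtie2, which does not make spliced alignments. Her files contain no inferred introns, and her measurement uses no junction reads. She can proceed with the ordinary analysis.

**Question 2. How should she estimate the enrichment?**

She should first confirm that all samples were processed with the same mapping-quality cutoff, strand setting and intervals, excluding regions that overlap other genes. Next, she should inspect intergenic coverage, since contaminating genomic DNA also yields intronic reads.

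For each gene and sample, she divides intronic reads by countable intronic length and exonic reads by countable exonic length. The first density divided by the second gives the intron-to-exon ratio. Genes with too few reads for a stable ratio should be dropped from both fractions.

She then takes the log2 of the nuclear ratio over the cytoplasmic ratio for each gene and finds the median within each preparation. Finally, she tests whether these six values differ from zero and reports their mean with a confidence interval.

**Question 3. What may she conclude if nuclear ratios are consistently higher?**

Provided DNA contamination is negligible, the usual reading holds: the nuclear fraction is enriched for intron-containing RNA, as expected for unspliced precursors. A nuclear marker such as Neat1 offers an independent check on the fractionation.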